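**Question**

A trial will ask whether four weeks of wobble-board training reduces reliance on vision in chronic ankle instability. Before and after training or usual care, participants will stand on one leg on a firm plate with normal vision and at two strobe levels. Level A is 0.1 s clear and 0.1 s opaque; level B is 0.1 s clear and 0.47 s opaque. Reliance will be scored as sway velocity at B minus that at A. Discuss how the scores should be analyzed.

**Model answer**

The score subtracts conditions that differ in more than one way. Such a difference measures sensitivity to the intended variable only if its companion has no effect. Otherwise the two contributions mix, and can cancel or reverse the sign.

Level B removes more vision than A (82.5% against 50%) but cycles more slowly (1.75 against 5 Hz). If fast flicker is destabilizing, which is possible but untested, the score will understate reliance. Someone badly disturbed by both levels could score zero. Training that helped mainly at A would raise the score, so a benefit would be reported as greater dependence on vision.

The score should be replaced, because A and B are not a smaller and a larger dose. Healthy adults sway about equally at both, having plateaued by 50% occlusion. Patients may sway more at A, although that finding is preliminary. For each level separately, calculate 100 × (strobe velocity − baseline velocity) / baseline velocity. Enter level as a category and test its interaction with treatment and time, two-sided, before combining anything. Counterbalance A and B, and inspect raw velocities, since a steadier baseline alone can inflate the percentage.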